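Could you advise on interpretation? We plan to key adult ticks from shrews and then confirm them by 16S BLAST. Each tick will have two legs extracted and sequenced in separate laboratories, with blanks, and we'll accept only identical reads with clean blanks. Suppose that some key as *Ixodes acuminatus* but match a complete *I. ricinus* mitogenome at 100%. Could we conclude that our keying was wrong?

Contamination is the usual first thought, but matching reads from separate laboratories with clean blanks would make it unlikely.

Consider instead that you would be weighing your identification against someone else's, which reaches you disguised as a percentage. Perfect identity shows that two sequences are the same, and leaves open which bears the right name. Where the true species lacks a correctly labelled entry, a misnamed one wins unopposed.

Your supposed result fits a known example. JN248424.2 is a complete mitogenome labelled *I. ricinus*, but its 16S region matches *I. acuminatus*. Whether misidentification or faulty assembly is responsible is unknown. Deferring to it would overwrite your correct identifications.

Look at the accession, then compare your reads with other, independently identified *I. ricinus*. If only one record is close, suspect that record. Check that *I. acuminatus* and the other plausible shrew ticks have 16S references, adding expert-verified vouchers if not. Build a bootstrapped maximum-likelihood tree of just your amplicon, and put aside references lying outside their species. Sequence COI too, because it draws on different records, and remember that *I. redikorzevi* is a proposed synonym of *I. acuminatus*. Until the evidence agrees, keep the ticks and mark their names provisional.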